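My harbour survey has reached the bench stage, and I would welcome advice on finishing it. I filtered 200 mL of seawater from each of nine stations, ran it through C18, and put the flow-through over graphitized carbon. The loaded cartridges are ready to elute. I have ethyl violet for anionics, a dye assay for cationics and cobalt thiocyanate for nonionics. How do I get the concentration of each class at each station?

Give every cartridge its own vial, and combine only the final numbers. Your C18 extracts will hold mostly anionics and nonionics, and your carbon extracts mostly cationics and nonionics. Mixing them for a stronger signal backfires. A severalfold anionic excess can make cationics undetectable, while an equal amount of cationics can raise nonionic readings by nearly half.

Elute with 8 mL of acetonitrile, dry under nitrogen, and redissolve in a measured 4 mL of ultrapure water. The split is imperfect, so take 1.1 mL for anionics, 1.1 mL for cationics and 1.5 mL for nonionics from both extracts. Use sodium sulfate with the ethyl violet, and run blanks for each cartridge.

Convert absorbances with C = D × (A − A_blank)/m, where m is the calibration slope and D is any extra dilution. Each station's value for a class is (C₁ × 4 mL + C₂ × 4 mL)/200 mL.

Spike replicate extracts with cationic standard to detect leftover masking. Measure recoveries with a mixed standard in salt water, and report cationics as likely underestimates.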